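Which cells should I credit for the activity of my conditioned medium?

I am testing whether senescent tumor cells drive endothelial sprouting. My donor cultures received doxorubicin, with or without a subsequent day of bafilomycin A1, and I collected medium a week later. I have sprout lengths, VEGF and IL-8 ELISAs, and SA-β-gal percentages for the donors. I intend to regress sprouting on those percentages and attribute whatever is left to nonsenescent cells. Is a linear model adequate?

Fix the predictor before choosing the model. Donor cells can lose nearly all SA-β-gal staining for a week after bafilomycin while staying enlarged, and the cultures can go on releasing VEGF and IL-8. Your regression would see active medium from apparently senescence-free dishes and credit the wrong population.

Recount in matched donor cultures without requiring the stain. Label with EdU for 24 hours, stain p21, and set area and p21 cutoffs at the 95th percentile of untreated cells. Multiply the large, p21-positive, EdU-negative fraction by the donor cell count, then divide by the volume of medium. Use that estimate of senescent cells per milliliter as your predictor.

Back it up with propidium iodide histograms, reporting both the proportion and number of cells above 4C. Measure death as well, because it can accompany raised IL-8.

The effect has been little explored beyond one colon cancer line, so verify that the new score follows SA-β-gal in donors that never received bafilomycin. Even then, a good fit shows association and does not identify the secreting cells.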